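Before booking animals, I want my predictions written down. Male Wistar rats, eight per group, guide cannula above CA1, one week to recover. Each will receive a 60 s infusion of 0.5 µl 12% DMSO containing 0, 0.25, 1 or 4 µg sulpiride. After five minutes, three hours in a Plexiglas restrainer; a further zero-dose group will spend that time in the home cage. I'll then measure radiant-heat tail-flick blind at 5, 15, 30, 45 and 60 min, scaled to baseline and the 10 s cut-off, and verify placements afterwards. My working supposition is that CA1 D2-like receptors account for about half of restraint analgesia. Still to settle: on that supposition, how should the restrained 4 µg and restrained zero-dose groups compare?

Tail-flick latency reflects both the time needed to heat the skin and the threshold of a spinal reflex under descending control. Restraint can change tail temperature, and a cooler tail can mimic analgesia. Both compared groups undergo the same restraint, however, and a small hippocampal infusion is unlikely to alter tail blood flow enough to imitate a halving of the effect. A shared thermal contribution would mainly blur the exact fraction.

The 12% DMSO could also disturb CA1, but the infusion contains only 0.06 µl of DMSO, given over three hours before testing. Every group receives it, including the home-cage controls. To spoil the comparison, it would have to largely disable the hippocampal contribution or push latencies to the cut-off, and neither is likely at this exposure.

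Sulpiride might clear before testing, but it is present as the stress response develops. The nominal infusate concentration is about 23 mM, far above its receptor affinity, so, provided it is fully dissolved, substantial blockade should survive considerable dilution. If these receptors contributed nothing, the two restrained curves would overlap, both above the home-cage curve.

On the stated supposition, the restrained 4 µg group should show shorter latencies than the restrained zero-dose group, retaining about half of its analgesia above the home-cage level, or somewhat more if blockade is incomplete. For illustration, 60% of maximum possible effect with vehicle would fall to roughly 30–35%, with home-cage rats near zero. The gap should be clearest at the early readings and narrow as analgesia fades.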